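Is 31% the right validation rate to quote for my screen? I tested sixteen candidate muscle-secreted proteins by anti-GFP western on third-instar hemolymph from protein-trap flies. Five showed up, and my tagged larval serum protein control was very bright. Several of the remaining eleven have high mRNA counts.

That figure needs a benchmark, because these blots can miss half or more of truly circulating proteins, and one bright control won't reveal it. Run at least five known hemolymph proteins identically, with similar traps and a comparable spread of abundance, size and processing. The fraction that stays blank estimates your false-negative rate. Multiply the fraction detected by sixteen to see roughly what a flawless screen would yield, then compare your five with that. Quote both rates. The eleven remain inconclusive, including those with plentiful mRNA, which doesn't guarantee a detectable fusion.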